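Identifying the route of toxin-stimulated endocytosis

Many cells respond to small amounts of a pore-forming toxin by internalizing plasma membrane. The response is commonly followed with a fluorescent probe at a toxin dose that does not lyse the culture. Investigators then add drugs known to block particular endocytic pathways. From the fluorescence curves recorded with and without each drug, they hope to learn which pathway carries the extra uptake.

This comparison assumes that the drug leaves toxin damage unchanged. However, a dose that is sublytic in ordinary medium may cease to be so once an inhibitor is present. Chlorpromazine can suppress pneumolysin-stimulated uptake at low toxin doses, while at higher ones it worsens injury and no longer suppresses the signal. Probe leakage and repair-associated uptake are possible explanations. Validating the drug on transferrin without toxin detects neither, so the investigator may wrongly declare the pathway uninvolved.

The evidence comes from glial cultures and is too limited to supply a general threshold. Each new system should be examined in five steps.

First, titrate the toxin in the cells under study, going far below the sublytic limit. Include parallel vehicle, inhibitor, toxin and combined treatments at every level.

Second, and most importantly, measure injury in all four groups while uptake is occurring. Express it as the fraction of cells stained by propidium iodide.

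Third, select doses that stimulate uptake with staining below about 5% and no increase attributable to the inhibitor. A sensitizing treatment calls for less toxin and a comparison at matched cytotoxicity. An inhibitor with no usable dose must be replaced.

Fourth, convert fluorescence F into a response ratio:

R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin.

The reference for the combined treatment is the inhibitor alone. Compare areas under the ratio curves from the same experiment.

Fifth, establish that the inhibitor is active and seek agreement from unrelated perturbations, each subjected to the same injury measurements.

A loss of inhibition confined to damaging doses says nothing reliable about the route. By contrast, repeated failure of validated perturbations across doses in intact cells supports independence and cannot be dismissed as sensitization. Any assignment applies only to the cargo measured, since bulk membrane and the toxin itself may enter differently.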